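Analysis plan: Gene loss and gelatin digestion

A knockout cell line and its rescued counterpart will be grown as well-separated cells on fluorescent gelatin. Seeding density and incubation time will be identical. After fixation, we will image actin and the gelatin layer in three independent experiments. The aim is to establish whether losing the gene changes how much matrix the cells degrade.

Cells can digest gelatin both where they touch it and at a distance, through protease shed on vesicles, and the distant part can change far more. An under-cell measurement overlooks that part, and a pooled measurement understates whichever part changes most.

We will therefore threshold actin, fill holes, and count spots blind on each side of the resulting outline. Outside spots will be divided by cell-free area, which is field area minus cell area. Inside spots will be divided by the number of degrading cells, whose percentage we will also report. Background will come from unseeded coverslips, since gaps between cells may be truly digested.

To test whether outside spots are migration trails, we will film both lines on this same gelatin. Equal speeds would argue against extra travel, although more active cells could still leave more footprints. Attribution to secretion will require finding the protease with CD63 at distant spots and in vesicle pellets, then losing those spots upon protease depletion.

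Evidence for this pattern comes from few cell lines, so we will check it by comparing all three readouts in ours.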